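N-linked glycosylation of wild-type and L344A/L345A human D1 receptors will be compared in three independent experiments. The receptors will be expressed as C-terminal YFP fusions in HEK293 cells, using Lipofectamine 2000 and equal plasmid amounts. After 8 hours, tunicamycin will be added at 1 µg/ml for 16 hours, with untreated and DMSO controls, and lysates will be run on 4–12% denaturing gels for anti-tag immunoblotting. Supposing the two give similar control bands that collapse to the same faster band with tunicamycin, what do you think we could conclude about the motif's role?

N-linked glycans are attached in the lumen of the endoplasmic reticulum, largely while the protein is being made, to parts of the receptor that will later face outside the cell. Tunicamycin blocks synthesis of the lipid-linked glycan precursor, so receptors made during treatment lack these sugars and migrate faster. It does not remove existing glycans, but adding it 8 hours after transfection means that most receptor will be made in its presence. The DMSO control separates its effect from that of the solvent.

One might wonder whether a YFP tag of about 27 kDa changes processing enough to mislead. The tag sits on the cytoplasmic tail, across the membrane from the glycosylation sites, and is translated after those sites have entered the lumen. It is also identical in both constructs. To produce a false match, it would have to restore glycosylation to a mutant that otherwise lacked it, which is implausible given that arrangement. The tunicamycin shift would itself show that both fusions enter the endoplasmic reticulum and are glycosylated, so the tag does not undermine this comparison.

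Similar control bands collapsing to the same faster band in three experiments would therefore mean that both receptors are N-glycosylated to a broadly similar extent, at the resolution of the gel. The shared lower band is the receptor–YFP fusion without N-glycans, and two leucine-to-alanine changes alter its mass too little to see. This is a result about glycan addition, so it leaves open whether the motif affects later delivery to the cell surface.

The supported conclusion is that L344 and L345 are not required for N-linked glycosylation of the D1 receptor in HEK293 cells. Any trafficking or signalling defect in the mutant would not be explained by a failure to acquire N-glycans.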